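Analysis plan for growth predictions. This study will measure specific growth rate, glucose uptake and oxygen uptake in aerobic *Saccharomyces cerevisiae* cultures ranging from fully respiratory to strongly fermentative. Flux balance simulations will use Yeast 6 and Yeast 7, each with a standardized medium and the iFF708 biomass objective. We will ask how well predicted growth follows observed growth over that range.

Standard practice is to constrain the two measured uptakes and maximize biomass. In these models, that overestimates growth at high glucose-to-oxygen ratios, because a loop carries heavy flux through a mitochondrial aspartate transport reaction.

We will therefore retain both uptake constraints and fix the bounds of that reaction, r_1117, at (0, 0) in every condition. The aspartate-glutamate exchanger will stay open. ATP maintenance will initially be unchanged, since adjusting it does not eliminate the route.

Is success assured? For these models and settings, the block can be relied on to give good correlation with measured growth, though not exact rates. If unexplained excess remains, a search for other loops is worth trying, but loops are not established as its general cause. That search would hold growth at its optimum, minimize total absolute flux, and check unusually large internal and exchange fluxes against the documented functions of the proteins involved.

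The primary analysis will use the blocked models with both uptakes constrained.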